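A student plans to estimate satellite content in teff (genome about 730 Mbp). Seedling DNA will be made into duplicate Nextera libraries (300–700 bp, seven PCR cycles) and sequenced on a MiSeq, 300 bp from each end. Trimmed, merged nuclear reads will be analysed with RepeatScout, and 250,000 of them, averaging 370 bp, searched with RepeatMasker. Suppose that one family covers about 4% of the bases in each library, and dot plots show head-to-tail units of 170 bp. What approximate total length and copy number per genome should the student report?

A merged read of 370 bp spans about two 170 bp units, so the head-to-tail arrangement is seen within individual fragments, without any assembly. Could library preparation have created it? Tagmentation has no ligation step that would join inserts into concatemers, and seven PCR cycles offer little opportunity for chimeras. Occasional chimeras or mistaken read merges would not invent one family with a consistent period that fills 4% of both libraries. Transposase preference and GC bias can shift its measured share somewhat, and the duplicates would share that bias, but this only makes the estimate approximate.

The sample contains 250,000 × 370 bp, or 92.5 Mbp, of which about 3.7 Mbp belongs to the family, so sampling error is small. Scaling to the genome gives 0.04 × 730 Mbp, or about 29 Mbp, and dividing by 170 bp gives about 172,000 units.

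The student should report a tandem satellite totalling roughly 29 Mbp, with about 170,000 copies per 730 Mbp genome.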